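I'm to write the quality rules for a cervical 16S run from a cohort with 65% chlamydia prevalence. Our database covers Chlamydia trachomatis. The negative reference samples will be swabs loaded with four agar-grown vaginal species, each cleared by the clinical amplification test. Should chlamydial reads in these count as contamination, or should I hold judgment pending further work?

Failure to name the reads would be the usual concern, but the database covers the organism.

What gives me pause is letting one negative test overrule a second method where infection is common. A detection limit applies only to what enters the tube, so an infected source can test negative, probably when a swab collects too little. Among this cohort's test-negative women, chlamydial reads could mostly be missed infections, and I would want qPCR on separate specimens before reclassifying anyone.

But that requires an infection to miss. These swabs never touch a participant, and Chlamydia needs host cells, so it cannot have grown on the agar. Any chlamydial reads must have entered during handling or sequencing. I'll count them as contamination, with no confirmatory testing.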